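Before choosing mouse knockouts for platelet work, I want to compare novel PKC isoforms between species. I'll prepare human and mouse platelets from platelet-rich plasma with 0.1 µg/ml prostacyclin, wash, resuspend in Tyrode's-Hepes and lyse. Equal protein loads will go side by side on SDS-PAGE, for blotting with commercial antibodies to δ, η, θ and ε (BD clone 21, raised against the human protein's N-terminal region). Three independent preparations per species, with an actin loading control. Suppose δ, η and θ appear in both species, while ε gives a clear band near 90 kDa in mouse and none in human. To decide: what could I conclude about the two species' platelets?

Let's first ask whether we could have lost a human band. An antibody's species preference is the usual suspect, but this one was raised against human ε, so any preference should favour the blank lane. Prostacyclin raises cAMP and keeps the platelets quiet, and neither that brief treatment nor washing in Tyrode's-Hepes should remove a cytosolic kinase. Calpain can cleave PKCs during activation or lysis, but it would have to erase ε in all three human preparations while sparing δ, η and θ, which are also susceptible. That is unlikely with resting platelets lysed promptly.

Could we have gained a mouse band? Clone 21 is a mouse monoclonal, so the anti-mouse secondary can also see immunoglobulin carried in mouse platelets. On a reducing gel, though, IgG runs near 50 and 25 kDa, well away from our band. A secondary-only strip would easily confirm that.

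Platelet-rich plasma can also carry over leukocytes, particularly from small mouse samples. At ordinary purity they contribute little of the total protein, so they would have to be very rich in ε to give a clear band in every preparation. Platelets remain much the likelier source.

We can reasonably conclude that both species' platelets express δ, η and θ, while ε is present in mouse platelets and absent or below detection in human ones. A human ε-positive lysate on the same blot would document the detection sensitivity. For choosing knockouts, δ, η and θ have human platelet counterparts, whereas an ε knockout phenotype would tell us about mouse platelets and should not be assumed to apply to humans. We should also remember that ε might compensate for another deleted isoform in mice.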